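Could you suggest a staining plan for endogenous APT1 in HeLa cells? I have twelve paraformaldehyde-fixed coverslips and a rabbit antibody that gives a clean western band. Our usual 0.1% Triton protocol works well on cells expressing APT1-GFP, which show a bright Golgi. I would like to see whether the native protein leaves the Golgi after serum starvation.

A quick Triton stain could miss native APT1 entirely, and your Golgi expectation probably comes from the GFP tag. Expect mainly mitochondria once the epitope is exposed.

After quenching, replace Triton with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat the submerged coverslips at 95°C for 5 minutes, cool, wash at least three times in PBS, block overnight and stain alongside TOM20. Results differ between labs, so first try both treatments on normal and knockdown cells, keeping whichever gives signal that knockdown removes.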